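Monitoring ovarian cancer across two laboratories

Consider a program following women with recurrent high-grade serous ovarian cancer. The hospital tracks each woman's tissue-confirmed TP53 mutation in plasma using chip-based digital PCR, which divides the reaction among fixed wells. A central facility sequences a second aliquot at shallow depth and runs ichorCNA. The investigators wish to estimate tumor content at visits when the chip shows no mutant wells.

Wells, like droplets, interrogate a single site, so their detection limit places no cap on genome-wide tumor signal. The sequencing estimate needs its own calibration: it can linger around 5%, even with 6× data and low-purity parameters, although elsewhere it drops to zero with tumor DNA still present. Send the facility known low-burden plasma and healthy plasma unused in its reference panel, and let their scores define the floor. Estimates within that range cannot be quantified. Those far beyond it are plausibly genuine and merit comparison with the tumor's chromosomal profile.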